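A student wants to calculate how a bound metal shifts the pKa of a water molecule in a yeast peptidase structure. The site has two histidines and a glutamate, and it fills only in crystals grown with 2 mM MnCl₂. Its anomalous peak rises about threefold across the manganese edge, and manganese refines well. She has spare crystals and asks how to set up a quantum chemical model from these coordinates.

Measure the site across the zinc edge, and the edge of any other metal seen in a 12 keV emission spectrum, before building the model.

**1. Why is the manganese jump insufficient?**

It shows only that some manganese is present. Zinc from reagents, labware or the protein generally binds these ligands more tightly. A half-zinc site still gives a roughly threefold manganese jump and can refine well.

**2. How should she estimate the composition?**

She should scan the edges, then collect low-dose data on one crystal at 6.50, 6.60, 9.60 and 9.70 keV. From anomalous maps with common phases and resolution, she calculates A = f″(S) × site peak / mean sulfur peak. Here f″(S) is 0.8 for the lower pair and 0.4 for the upper. Dividing each pair's rise in A by 3.4 gives rough manganese and zinc occupancies, respectively.

**3. What if both edges show jumps?**

Her coordinates then average two metals that acidify water differently. She should report a mixed site and optimize a separate model for each.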